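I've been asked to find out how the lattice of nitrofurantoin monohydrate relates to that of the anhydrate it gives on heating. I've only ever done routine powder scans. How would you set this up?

I'd dehydrate one crystal on a single-crystal diffractometer and compare its orientation before and after, without remounting it. Powder scans identify the phases but lose their relative orientation. Ask a crystallographer for a day or two with a heated nitrogen stream.

1. Run TGA and powder scans first. Expect about 7% water loss, typically around 100 to 130 °C. Both hydrate and anhydrate have polymorphs, so identify yours against patterns calculated from the Cambridge Structural Database.
2. Pick several clear crystals, 0.1 to 0.3 mm long, favouring thin ones so water escapes easily. If you need to grow them, try slow evaporation from aqueous acetone in the dark.
3. Fix one to a glass fibre with a speck of heat-resistant epoxy. Avoid oil, which lets it drift and slows water loss.
4. Collect room-temperature data, save the orientation matrix (which records where the cell axes point), and index the faces.
5. Heat at about 1 °C/min to 10 to 20 °C below the TGA onset. Take short scans every 15 minutes, raising the temperature by 5 °C if nothing changes within an hour. Try to catch both phases together, since that rules out crystal movement.
6. After conversion, cool, recollect and index the product, allowing for several domains. Use the two matrices to calculate which directions and planes are parallel, and how their repeats differ.
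7. Repeat on two more crystals of different thickness, then compare the packing in Mercury to see whether any layers or chains survive.

Spots in a reproducible orientation support a topotactic relationship, arcs mean partial alignment, and uniform rings mean the bulk orientation is lost. Rings are a legitimate result, even if the crystal keeps its shape, but try slower, cooler dehydration and smaller crystals before settling on that. Gypsum can lose its orientation in millimetre crystals yet keep it in micrometre grains, probably because water trapped inside larger crystals dissolves and reprecipitates the solid. Nitrofurantoin may differ, so check by gently crushing some before heating, then taking brief, low-dose electron diffraction patterns from several isolated grains.

If the crystals are too small for X-rays, use 3D electron diffraction on partly dehydrated material, loaded cold to protect the hydrate. Without a heated stream, use an oven on the mounted crystal, marking the pin so it goes back the same way.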